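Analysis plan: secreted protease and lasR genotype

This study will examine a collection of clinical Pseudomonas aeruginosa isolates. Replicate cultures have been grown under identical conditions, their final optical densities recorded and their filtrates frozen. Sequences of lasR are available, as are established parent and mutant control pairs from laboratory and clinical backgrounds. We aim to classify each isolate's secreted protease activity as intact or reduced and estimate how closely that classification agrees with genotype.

The primary classification will rest jointly on casein and elastin degradation. Hide powder azure will not determine any call, because it can make deficient clinical isolates appear normal even when laboratory controls separate correctly. Such errors would understate agreement with genotype.

Filtrates will be thawed once and adjusted to equal harvest OD600 equivalents. Casein activity will be measured as clearing beyond the disk on skim milk agar, and elastin activity as blank-corrected A495 released from Elastin-Congo Red. Wild-type dilution curves will define the usable ranges and convert readings to relative activity. Each run will include sterile medium, heat-inactivated filtrate and the control pairs.

As no universal cutoff exists, an analyst blind to isolate genotype will place thresholds between proficient and deficient controls, allowing for replicate variation. Two retained activities will mean intact, and two low activities will mean reduced. Borderline and discordant results will be repeated, with persistent discordance reported by substrate.

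These assays may not detect every mutant. Genotype mismatches will be checked against colony sheen and 3-oxo-C12-homoserine lactone levels, and retained if confirmed.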